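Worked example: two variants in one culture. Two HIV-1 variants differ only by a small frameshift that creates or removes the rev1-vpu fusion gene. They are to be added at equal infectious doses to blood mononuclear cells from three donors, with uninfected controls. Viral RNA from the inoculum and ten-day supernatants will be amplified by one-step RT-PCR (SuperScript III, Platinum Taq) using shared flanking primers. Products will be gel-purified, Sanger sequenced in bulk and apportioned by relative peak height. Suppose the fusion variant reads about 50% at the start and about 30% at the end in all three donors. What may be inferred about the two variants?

My first concern is whether peak heights track proportions, since dye incorporation depends on sequence context and one template might amplify better. But the primers are shared and the products differ by only a few bases, so they should amplify almost equally, even as the PCR plateaus. A constant bias also affects both time points and cancels in the ratio of odds. I would expect roughly five percentage points of reading error, reduced by averaging clean positions beyond the frameshift, against a twenty-point shift in every donor.

I also wonder whether target cells run out before day ten. At roughly two days per cycle, there is time for about five cycles, perhaps fewer if the culture peaks early. Exhaustion or leftover inoculum would tend to limit the shift, so neither explains it away.

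I infer that the fusion variant replicates modestly less well than its partner in these cells. Its odds fell from 1 to about 0.43, a 2.3-fold relative loss, or roughly 15% per cycle over five cycles. That is a cost of the frameshift in this viral background and culture system, though it does not establish that the fusion protein itself is responsible.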